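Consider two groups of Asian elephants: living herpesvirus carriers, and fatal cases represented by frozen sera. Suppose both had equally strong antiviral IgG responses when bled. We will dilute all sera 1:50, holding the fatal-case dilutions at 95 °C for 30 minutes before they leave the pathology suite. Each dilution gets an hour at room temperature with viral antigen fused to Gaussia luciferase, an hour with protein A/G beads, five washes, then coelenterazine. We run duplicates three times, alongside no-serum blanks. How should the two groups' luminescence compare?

I start with what produces the light. Luciferase stays on the washed beads when an antibody holds the viral antigen with its Fab arms and is itself held by protein A/G, mainly through its Fc. Both contacts need folded IgG. Equal responses at bleeding would therefore give equal signals only if the antibodies reached the assay in equal condition.

So what differs between the groups? The fatal-case sera were frozen, but IgG generally tolerates frozen storage well, and I would expect little loss from that. They alone are also held at 95 °C for 30 minutes. IgG domains unfold at roughly 60 to 80 °C, and half an hour well above that range makes the damage essentially irreversible. This is far harsher than complement inactivation at 56 °C. Could diluting first protect them? It may prevent visible coagulation, but it won't prevent unfolding, so the tubes could look fine while containing almost no working antibody.

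Would that error cancel anywhere? The luciferase is added afterwards and is unharmed, but without an antibody bridge it washes away. The no-serum blanks measure only background sticking, and every repeat carries the same one-sided loss. Denatured protein might trap a little fusion protein, but I wouldn't expect that to approach a specific signal after five washes.

I therefore expect the living carriers to read strongly positive and the fatal cases to read at or near the blanks, despite their equal original responses. That would falsely suggest that the animals that died were seronegative. I would use unheated aliquots under suitable containment, or agree an antibody-compatible inactivation method with the biosafety officer, such as a validated detergent treatment, and apply it to both groups. Splitting a known positive serum into treated and untreated portions would confirm that the method preserves binding.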